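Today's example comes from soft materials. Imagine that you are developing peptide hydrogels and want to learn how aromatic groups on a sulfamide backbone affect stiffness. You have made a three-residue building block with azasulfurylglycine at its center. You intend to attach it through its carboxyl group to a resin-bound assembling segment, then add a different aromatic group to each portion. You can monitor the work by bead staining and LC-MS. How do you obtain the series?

The decisive choice comes before coupling: cover the sulfonyl-bound hydrazide nitrogen. If it still bears hydrogen when you activate the acid, the block can fall apart, and most chains may gain only its N-terminal residue. Your beads will nevertheless test negative for amine. Leaving out base is no guarantee, since carbodiimide alone can cyclize such a fragment. We suspect deprotonation, but that is unproven, and experience is limited to one peptide family.

Start with the tert-butyl ester, carrying Alloc on its N-terminus. Add 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane. Allow an hour at 0 °C and eighteen at room temperature, then purify by chromatography. Budget for losing about a third.

Everything else happens at room temperature. Release the acid with equal volumes of TFA and dichloromethane for ninety minutes. Couple in DMF for eighteen hours, using 1.25 equivalents apiece of acid, DIC and HOBt. Cap with acetic anhydride while Fmoc is still on.

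Now check your own system by cleaving a sample for LC-MS. A shortened chain keeps Alloc, but falls below the unsubstituted target by 94 daltons plus the block's C-terminal residue mass.

With intact material confirmed, uncover the nitrogen using two half-hour treatments of 20% piperidine in DMF. Split the resin. Give each portion three equivalents of its arylmethyl bromide and three of 40% aqueous tetraethylammonium hydroxide in DMF for eighteen hours. Expect half to three quarters to alkylate once, and up to roughly a tenth twice. Weigh the unreacted peak against the doubly alkylated one before repeating.

Finally, remove Alloc with 0.2 equivalents of Pd(PPh3)4 and seven of dimethylbarbituric acid in 3:2 dichloromethane/DMF, in two rounds of two hours. Wash with 0.5% sodium diethyldithiocarbamate so that elongation goes well, then finish and cleave your peptides.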